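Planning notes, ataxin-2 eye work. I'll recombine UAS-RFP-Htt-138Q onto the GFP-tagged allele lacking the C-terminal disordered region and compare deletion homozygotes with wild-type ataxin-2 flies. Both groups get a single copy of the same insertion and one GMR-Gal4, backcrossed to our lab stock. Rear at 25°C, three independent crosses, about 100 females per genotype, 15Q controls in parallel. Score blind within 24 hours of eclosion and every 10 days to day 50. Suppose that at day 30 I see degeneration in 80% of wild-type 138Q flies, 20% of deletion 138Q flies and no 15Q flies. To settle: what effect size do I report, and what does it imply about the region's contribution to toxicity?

With 100 flies per group, I have 80 affected against 20. That is a difference of 60 percentage points (95% interval roughly 49 to 71) and a risk ratio of 0.25 (roughly 0.17 to 0.37), before allowing for variation between crosses.

My first concern is that a yes-or-no score saturates. Wild type has only 20 points left to rise, while the deletion has 80. If onset had a standard deviation of roughly ten days, a delay of about 17 days would produce this whole gap, and by day 50 the groups would reach nearly 100% and about 88%. The protection would be real, but the ratio would depend heavily on age. My time course will distinguish such a delay from a lasting plateau.

Could the deletion simply lower the huntingtin dose? Insertion, copy number, driver and temperature are matched, and neither group has extra UAS sites competing for Gal4. Ataxin-2 does regulate translation, so a modest difference is possible, and comparing huntingtin levels in young heads would address it. That would mainly change my explanation of the protection.

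I also wonder about the GFP tag, if my wild-type allele is untagged. It would have to cut incidence fourfold by itself to explain the result, which seems much less likely than an effect of removing a whole interaction region. Tagged full-length ataxin-2 is the cleanest comparator.

I would report that the deletion reduced degeneration at day 30 from 80% to 20%, a 60-point absolute and 75% relative reduction, alongside the onset curves. The region substantially promotes 138Q toxicity in the eye, although some degeneration occurs without it. The 75% describes how many fewer flies crossed my scoring threshold by that age, so I would not present it as the fraction of molecular toxicity that the region causes.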